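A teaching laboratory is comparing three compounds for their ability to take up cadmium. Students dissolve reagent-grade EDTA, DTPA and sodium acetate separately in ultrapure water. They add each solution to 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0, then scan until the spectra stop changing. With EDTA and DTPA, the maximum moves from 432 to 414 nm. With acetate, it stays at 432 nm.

**Question 1. When can TPPS lose its cadmium without showing a 414 nm peak, and does that apply here?**

This can happen when protein binds the released dye and shifts its absorbance toward that of the cadmium complex. Such samples call for 0.1% SDS to suppress the interaction. The students' solutions were made from pure small molecules and water, so there is no protein to cause the shift. Their plain buffer is appropriate.

**Question 2. How should the students interpret the spectra?**

They should compare each with a blank given the same volume of water and read the changes directly. Growth at 414 nm with loss at 432 nm means that cadmium has left the dye. EDTA and DTPA removed it, whereas acetate did not do so detectably. No repeat with detergent is needed.

**Question 3. Does this prove that acetate never binds cadmium?**

No, it shows only that acetate competes too poorly at this concentration. A weak ligand can bind some of the surplus cadmium without freeing dye. Measuring affinity would require a quantitative technique.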